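In budding yeast meiosis, an uninduced auxin-inducible degron tag lowers the transcription factor Ndt80 about tenfold, even without TIR1. Otherwise normal cells barely change, but the tag restores the second division in about half of spo13Δ cells and most spo13Δ ama1Δ cells. Without the tag, both mutants divide once. If you ignored the tag in a suppression experiment and compared the tagged double mutant with the known spo13Δ phenotype, you would wrongly credit the rescue to deleting AMA1. A healthy tagged wild type does not show that a tag is neutral, and carrying it in every strain does not cancel its effect.

How the tag lowers Ndt80 is unknown. The lower amount is the likely cause of the rescue, although the tag could also alter the protein's activity. The same controls apply either way.

With degron-tagged Ndt80 in these mutants, expect suppression and use untagged strains to judge whether another mutation rescues on its own. How often other tagged proteins behave this way is not established, so for those, score the original single mutant and the double mutant, each with and without the uninduced tag.

- If the tag rescues the single mutant, the tag is itself a suppressor.
- If the untagged double mutant is rescued, credit the second mutation.
- If only the tagged double mutant is rescued, report a joint effect.

Also compare tagged and untagged protein levels at matched stages without induction. Use an antibody against the protein itself, because an anti-tag antibody cannot detect the untagged reference. If the level has dropped, you can test whether dosage explains the rescue by restoring the tagged protein to its normal level and seeing whether the rescue disappears.

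A failed rescue in untagged strains does not exclude a gene from the mechanism. Deleting AMA1 does not restore the second division in spo13Δ cells, yet nuclear division in Cdc20-depleted spo13Δ cells requires Ama1.

Ordinary interpretation remains right when the compared strains lack the tag or the rescue is already confirmed without it. Comparing single and double mutants that share the tag is also valid if you limit the conclusion to that background.

Before crediting a rescue to another gene, treat the uninduced tag as one more mutation: measure the protein, and compare tagged and untagged mutants side by side.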